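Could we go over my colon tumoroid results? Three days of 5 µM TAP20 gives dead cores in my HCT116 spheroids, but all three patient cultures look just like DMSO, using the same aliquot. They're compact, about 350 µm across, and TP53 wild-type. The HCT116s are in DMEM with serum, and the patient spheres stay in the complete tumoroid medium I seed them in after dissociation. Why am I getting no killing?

My best bet is Y-27632 left in your seeding medium, so check the recipe. It's added to prevent death after dissociation, and it can also block the core killing caused by GCN2 inhibition, though this may not hold in every culture. The aliquot clearly works, and HCT116 is also TP53 wild-type, so neither explains the difference. I'd consider these causes, in order:

- The medium blocks death. Besides Y-27632, N-acetylcysteine and B27 antioxidants may protect.
- They need more exposure. Slower cells often die later, and albumin can bind drug. Try 1, 5 and 15 µM for six days, redosing on day three.
- The patient cores aren't stressed enough. This is less likely, as compact spheres develop nutrient gradients even in rich medium. Compare both models with a hypoxia probe, and try 500 to 600 µm spheres.

For the quickest test, let spheres form for three days, wash well, and give each culture DMSO or 5 µM TAP20, each with and without Y-27632. Use about six size-matched spheres per condition, include HCT116, and check that withdrawal alone leaves them healthy and compact. Keep volumes and feeding identical, and give spare wells 1 µM staurosporine for the last day to confirm that you can detect death. At 72 hours, score core and rim separately against the matching DMSO control. Killing only without Y-27632 indicates masking. Confirm apoptosis with cleaved caspase-3.

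If that changes nothing, or your medium has no Y-27632, treat both models in complete medium, a version without N-acetylcysteine or B27 antioxidants, and DMEM with serum. Allow 24 hours to adjust and give each its own DMSO control, since patient cells may dislike DMEM. If the stripped version restores killing, add the supplements back individually, whereas killing only in DMEM points to nutrients or growth factors.

If they still survive, check that TAP20 blocks ATF4 induction during leucine starvation. Persistent ATF4 suggests poor exposure, while suppression without death suggests these tumours don't need GCN2 to survive. Don't use glutamine restriction as the deciding test, because GCN2 inhibition may either kill or protect glutamine-starved cells. If you try it, include a starved DMSO arm and confirm any killing with knockdown.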